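A fly geneticist naturally assumes that a normal-sized PCR product, after a transposon has been excised, means a restored gene. Yet such a line can lack detectable protein, possibly through a tiny, distant regulatory lesion. A screen built for conspicuous changes classes subtle ones as no change at all.

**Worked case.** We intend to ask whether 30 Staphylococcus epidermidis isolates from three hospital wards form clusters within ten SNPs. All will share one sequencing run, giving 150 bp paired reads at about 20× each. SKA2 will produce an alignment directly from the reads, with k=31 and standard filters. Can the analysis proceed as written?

Here, too, a difference registers only if it is conspicuous enough, so faint ones will be read as sameness. Where the geneticist requires a shifted band, SKA2 requires five copies of a k-mer. A thinly sequenced SNP is the overlooked mutant, and losing many will draw separate isolates into false clusters.

The size of the loss is particular to this method. K-mer coverage here cannot exceed 20 × 120/150, or 16×, before quality filtering, and each site must pass in most isolates. More than half of the true SNPs can disappear.

The geneticist needs a different assay, whereas we need only adjust ours. Run `ska cov` on the reads, including the shallowest samples, and inspect where true k-mers overtake errors. Give that value, usually about 3 at this depth, to `ska build` as `--min-count`. Then define the clusters, allowing for roughly 10% of SNPs still being missed.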